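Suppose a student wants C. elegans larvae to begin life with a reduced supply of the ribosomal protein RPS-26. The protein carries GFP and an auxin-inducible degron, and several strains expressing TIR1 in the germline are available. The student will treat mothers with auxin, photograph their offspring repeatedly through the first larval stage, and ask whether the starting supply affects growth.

**1. Will any germline strain do?**

No. Maternal auxin gives slower-growing hatchlings with less RPS-26 when the driver is sun-1p::TIR1. In a gld-1p::TIR1 line, hatchling levels stay the same even at 1 mM. Whether this reflects where and when that line acts or too little TIR1 is unsettled, and the evidence covers just one line per driver, under different regimens. The student should pick sun-1p.

**2. How should the animals be treated?**

Keep mothers well fed at 25°C and off auxin until L4. Give them 24 hours on 250 µM IAA, collect embryos, and let these hatch on auxin-free medium. Ribosomal tags make worms slightly smaller, so controls must come from untreated mothers of the same strain.

**3. What must be seen before growth means anything?**

Newly hatched larvae should show about a tenth less GFP per pixel than controls. Without that drop, normal growth says nothing about the protein's role. Levels and growth largely recover during L1, so confirm the drop at hatching, image every 10 minutes, and calculate growth over roughly hours 2.5 to 6.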